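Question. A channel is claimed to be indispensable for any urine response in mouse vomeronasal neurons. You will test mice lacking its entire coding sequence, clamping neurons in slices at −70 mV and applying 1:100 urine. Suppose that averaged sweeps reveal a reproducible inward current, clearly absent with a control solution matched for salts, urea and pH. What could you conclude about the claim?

Model answer. Residual channel activity is the usual objection to a knockout, but no coding sequence remains to supply it.

The design resembles one in which a weak signal hides a partial loss. Urine evokes only about 2–4 pA here, so a 20% reduction is comparable to noise. Measuring such a fraction within a cell calls for screening for apical neurons that give around 500 pA with 10 nM 17β-estradiol 3,17-disulfate.

That difficulty matters only when the answer depends on how much current is lost. This claim predicts no response whatever, and one has been distinguished from its control. The mutants may well have an undetected partial deficit, but that could not rescue the claim. Urine is therefore the right stimulus, and the experiment stands as designed. Conclude that at least some urine responses occur without the channel.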